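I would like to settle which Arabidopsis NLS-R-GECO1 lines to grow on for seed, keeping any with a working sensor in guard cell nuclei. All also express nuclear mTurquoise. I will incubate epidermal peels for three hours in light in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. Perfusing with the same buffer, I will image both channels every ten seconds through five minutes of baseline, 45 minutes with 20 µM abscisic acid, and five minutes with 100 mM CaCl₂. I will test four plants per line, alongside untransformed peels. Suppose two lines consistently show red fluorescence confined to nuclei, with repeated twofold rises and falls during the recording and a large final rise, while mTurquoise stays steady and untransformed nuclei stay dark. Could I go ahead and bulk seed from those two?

A single-color indicator can brighten simply because a nucleus moves into focus, and guard cells do shift as stomata close. Movement or a change in nuclear volume would affect mTurquoise too, though, so twofold red swings against a steady cyan signal are hard to explain that way. The same reasoning covers shrinkage caused by the osmotic load of 100 mM CaCl₂. Chloroplasts fluoresce red, but your signal is confined to nuclei, and the dark untransformed nuclei exclude native fluorescence there.

R-GECO1 is also sensitive to pH, which the much less sensitive mTurquoise would not necessarily reveal, and abscisic acid can make guard cell cytoplasm more alkaline. That shift is modest and gradual, however, and fits poorly with repeated twofold rises and falls followed by a large response to added calcium. Bleaching would give a decline, and any activation by the blue excitation light should be similar from frame to frame under your fixed schedule.

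Did abscisic acid cause the transients? You could not say from this recording, because guard cells in a buffer with 50 mM KCl can produce calcium transients spontaneously, and you have no parallel run without hormone. That would matter for a claim about signaling. For choosing lines, a spontaneous transient demonstrates the sensor just as well as an induced one. The final calcium step adds a separate challenge and shows that the indicator is not already saturated at rest.

Consistent responses in four plants per line make it unlikely that you have been persuaded by one lucky peel. They cannot guarantee stable expression in the next generation, but you need the seed to learn that, and more imaging of these parents would only delay it. Since you are keeping any line that works, you also have no need to calibrate or rank them.

With those results I would be confident that both lines have a working sensor in guard cell nuclei. Go ahead and bulk seed from both.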